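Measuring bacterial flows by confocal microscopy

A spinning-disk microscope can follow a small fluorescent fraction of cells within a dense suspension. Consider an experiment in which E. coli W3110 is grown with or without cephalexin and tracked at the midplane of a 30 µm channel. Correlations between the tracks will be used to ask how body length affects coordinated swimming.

Laboratory experience shows that cephalexin can markedly increase wild-type clumping, and attached cells produce correlated tracks too. Prepare both lengths from the Antigen 43 deletion, Δflu, a choice backed by successful use rather than a demonstrated cause of the extra clumping.

Normal-looking tracks do not establish dispersal. Wash both suspensions equally, match them at the highest working volume fraction, and inspect the whole population in transmitted light for enduring clusters throughout the acquisition time. At this height, doubling the mutant's length weakens collective motion. Compare tracks at equal volume fraction once both suspensions pass inspection.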